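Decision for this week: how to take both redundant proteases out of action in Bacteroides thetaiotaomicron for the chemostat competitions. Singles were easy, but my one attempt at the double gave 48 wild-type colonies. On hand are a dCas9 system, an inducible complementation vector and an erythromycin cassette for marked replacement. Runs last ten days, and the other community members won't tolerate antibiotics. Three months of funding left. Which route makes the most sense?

Use the inducible vector to supply one protease while you delete the remaining native gene, then try to cure the vector. Getting 48 wild types could mean that the double is lethal, but biased recombination or a modest growth disadvantage can also hide a viable mutant. Curing tests this, and a cured double needs neither inducer nor antibiotic and has no leaky expression to mask its phenotype.

1. This week, start cloning one protease into the inducible vector for use in a single mutant. If your vector integrates, as pNBU2 does, move the cassette into a replicating backbone so it can be lost. Check that its marker is compatible with your deletion plasmid.
2. In weeks two to four, delete the remaining gene with inducer present throughout. Resolve several independent cointegrants, ideally from both homology arms, and incubate for four or five days so you can pick small colonies. Resolve the uncomplemented strain alongside, since a clean double would save you the curing.
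3. In weeks five and six, freeze the strain and passage several cultures 1:1,000 daily in rich medium without antibiotic or inducer. Replica plate at each passage, keep the earliest sensitive clones, and confirm both deletions and plasmid loss by PCR. Measure growth in your chemostat medium. Sequence the parent, the intermediate and two or three cured isolates, since all could share a mutation from construction. Test any extra mutation by restoring that gene and disrupting it alone in the parent.
4. Use weeks seven to ten for competitions, leaving time for a repeat. Include the plasmid-free parent and singles as controls, and track strains by qPCR.

Fall back on depletion if the double keeps a plasmid that the single readily loses, or if cured clones are very sick or need suppressors. Integrate the cassette, passage without inducer for at least 20 generations, measure residual protease, and test endpoint isolates for restored expression.

If either strain cannot grow faster than your dilution rate, it will wash out regardless of competitors. Lower the rate or, if depletion stops growth entirely, use partial induction after checking that the community tolerates the inducer and does not consume it.

Marked replacement is another route to a true null if the double is viable but the vector is hard to lose, and erythromycin is needed only during construction. I would reserve dCas9 in a single mutant for the case where you need depletion and your promoter proves too leaky, because ten days strongly favours mutants that break the repression.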